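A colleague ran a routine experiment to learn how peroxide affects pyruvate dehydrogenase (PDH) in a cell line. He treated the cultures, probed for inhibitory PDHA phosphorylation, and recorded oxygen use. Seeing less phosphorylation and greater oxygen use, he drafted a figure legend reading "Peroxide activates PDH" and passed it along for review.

This legend probably states the opposite of what happened. Peroxide promotes reversible oxidation of three cysteines in the DLAT subunit, which can suppress PDH even when phosphorylation recedes. The oxygen data offer no independent confirmation, because stressed cells can respire more by drawing on glutamine.

The essential revision is a direct activity assay. He should repeat the exposure at matched density and timing, collect mitochondria with phosphatase inhibitors, and express PDH rates relative to protein. Buffer recipes deserve a close look, as a reductant could restore activity before he measures it. He should also record oxygen use with glutaminase active and blocked; under blockade, peroxide would be expected to lower it.

To examine DLAT, he should cap free thiols with N-ethylmaleimide at lysis, reduce with DTT, and tag with PEG-maleimide, clearing excess reagent between steps. On a DLAT blot, shifted intensity divided by unshifted intensity indicates oxidation, provided the shifts are absent without DTT.

Experience across laboratories is mixed, so he must verify inhibition before claiming it. Meanwhile, the legend should say that phosphorylation decreased and that activity, still untested, may also have decreased.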